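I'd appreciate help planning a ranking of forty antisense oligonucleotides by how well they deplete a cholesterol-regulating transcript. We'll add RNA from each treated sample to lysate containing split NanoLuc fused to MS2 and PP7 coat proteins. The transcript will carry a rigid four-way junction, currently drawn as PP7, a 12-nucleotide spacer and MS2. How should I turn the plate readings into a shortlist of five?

Change the tag before making the constructs, because you cannot rank depletion if untreated RNA is already dark. Use the 69-nucleotide M-3-P, with MS2 first, 3 spacer nucleotides and then PP7. Pair it with SmBiT on the MS2 coat protein and LgBiT on the PP7 coat protein.

Putting PP7 first abolishes that tag's signal. Your spacing is also risky: in lysate this junction shines at 3 nucleotides, goes dark at 11 and partly revives at 21, so distance cannot vouch for 12.

If you need a different spacer, titrate the RNA and compare your design with 3, 5, 7, 11 and 21 at matched amounts below excess. Include no-RNA, binding-defective and flexible-tag controls. Keep yours only if it is near the brightest and well above the negatives, and otherwise take the brightest.

For the ranking, use equal total RNA inputs within the linear range, since excess tagged RNA lowers light and could disguise depletion. Calculate the fraction remaining as (treated − background)/(untreated − background), and advance the five with the lowest reproducible values.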